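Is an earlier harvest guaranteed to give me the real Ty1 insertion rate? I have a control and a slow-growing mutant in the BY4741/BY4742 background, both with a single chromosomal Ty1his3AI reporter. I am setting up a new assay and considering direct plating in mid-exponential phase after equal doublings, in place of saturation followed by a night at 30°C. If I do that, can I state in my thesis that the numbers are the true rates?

The word "true" is what stands out, because your plates count cells that form His+ colonies, which may differ from cells that have acquired an insertion. So no, the change does not guarantee true rates. It is still the right design for your comparison.

Without it, growth history can shift the result as much as your mutation does. Early stationary cultures can show apparent rates some sixfold below those of mid-exponential cultures, and stationary cells regrown overnight at 30°C can lose a substantial part of their His+ fraction. A slow mutant harvested alongside its control may also be in a different phase.

The reason for these declines is open. If cells in which Ty1 has moved stop dividing or get outcompeted, late samples would miss real events. If some colonies come from intermediates that finish inserting on the plate, and those intermediates are lost when Ty1 is inhibited, early samples would include events that were incomplete in the flask. A higher number is therefore not necessarily a more accurate one.

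Run the assay this way:

1. Inoculate replicate cultures of both strains into rich medium at 5,000 cells/mL, and keep them at 20°C.
2. Take the control in mid-exponential phase, at about two days instead of four. Allow extra volume for the lower cell density.
3. Give the mutant the additional time it needs to reach a similar density, which roughly matches doublings.
4. As soon as you take each sample, plate it on medium without histidine and plate dilutions for viable counts.
5. Correct both counts for volume and dilution, and divide the His+ count by the viable count to obtain the frequency.
6. Give the harvest phase and doublings with every result. Doublings equal log2(final density/initial density).

Adopt the new schedule, and describe the rates in your thesis as apparent retromobility rates measured under matched growth conditions.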